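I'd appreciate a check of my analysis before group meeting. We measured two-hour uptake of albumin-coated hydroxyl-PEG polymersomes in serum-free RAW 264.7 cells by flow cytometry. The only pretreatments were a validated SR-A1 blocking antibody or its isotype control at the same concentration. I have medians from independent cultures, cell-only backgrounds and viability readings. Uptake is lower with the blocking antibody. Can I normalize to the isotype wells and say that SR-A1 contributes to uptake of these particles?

Yes, that comparison suits your question. This kind of assay becomes harder to read when the blocker is saturating fucoidan, which can itself increase polymersome uptake in serum-free RAW 264.7 cells and so disguise inhibition. Its effect then has to be judged against its effect on bare particles. Your cells received only antibodies, so there is no fucoidan enhancement to account for.

Go ahead by removing the appropriate cell-only background from every median. For each culture, divide the blocking-antibody value by the isotype value. Percent inhibition is 100 × (1 − that ratio). Run a paired test on the log-transformed values, with independent cultures as the replicates, and show the individual ratios with a confidence interval. Make sure the viability readings are comparable between treatments.

If the reduction is consistent and the cells are healthy, you can state that SR-A1 contributes to uptake of the coated polymersomes. Describe the percentage as inhibition under your assay conditions, since an antibody may not block every receptor.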